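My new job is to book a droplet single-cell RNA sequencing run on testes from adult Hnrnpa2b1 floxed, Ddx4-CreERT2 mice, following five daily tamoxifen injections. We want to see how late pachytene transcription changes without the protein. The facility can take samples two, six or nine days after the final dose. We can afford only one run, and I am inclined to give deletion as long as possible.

The instrument can only capture cells that survive. Most spermatocytes in this line lack the protein by day 2, with late pachytene still nearly intact. By day 6 apoptosis has almost erased that stage, and pachytene overall is mostly protein-positive. I needn't resolve whether those cells are unrecombined or slow to lose protein, as neither gives me deficient profiles. With a different gene or driver, I would first count cells and score depletion by stage on days 0, 2, 4 and 6. I am booking day 2 and saving tissue to verify depletion.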